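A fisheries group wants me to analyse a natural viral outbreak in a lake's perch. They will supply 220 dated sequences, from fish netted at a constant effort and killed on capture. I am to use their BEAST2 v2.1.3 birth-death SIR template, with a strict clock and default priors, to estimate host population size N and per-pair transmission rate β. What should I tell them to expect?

Transmission after sampling would ordinarily bother me, but these fish never return to the water. I'm more interested in being asked to unpick a product. The outbreak's initial rise depends on βN, and wherever a signal works that way, quite different pairs of values can explain it almost equally well.

That alone gives no direction. However, on idealized data this version's defaults can yield about five times the real N and a tenth of the real β, while getting removal and sampling rates about right. No cause is established and labs' results conflict, so for perch it remains a suspicion. I'll warn them that the lake may look better stocked, and each fish less infectious, than it really is.

To find out, I'll simulate alignments from lakes with known populations and run them through the template. I'll also fit both those and the real data by approximate Bayesian computation, using a tree-shape kernel to compare about ten simulated 220-tip trees per proposal with the dated tree. If the bias carries over, that should give a lower N and higher β, closer to the simulated truth. I would then report those, keeping BEAST2's usually better removal and sampling estimates.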